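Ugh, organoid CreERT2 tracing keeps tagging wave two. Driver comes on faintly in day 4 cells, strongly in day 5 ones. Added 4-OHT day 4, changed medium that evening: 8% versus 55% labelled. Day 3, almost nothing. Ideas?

Most likely your pulse is lasting into day 5. Matrigel and cells retain 4-OHT after one medium change, and the leftovers can be enough for strongly expressing wave two, while faint wave one barely recombines. The day 3 result fits the drug fading before the strong expression begins.

Try a 2 to 4 hour pulse early on day 4, comparing 100 nM, 300 nM and 1 µM. Then release the organoids from any gel, wash three times in medium containing BSA, and re-embed in a fresh plate. Shortening the exposure matters most, because lowering the dose alone will probably cost you wave one first. Even with clean washout, expect wave one labelling to stay sparse.

Alongside, test carryover by putting day 5 medium from your usual protocol onto untreated day 5 organoids. Labelling above a vehicle control confirms it, although a negative won't exclude drug held inside cells.

If thorough washing doesn't help, wave two may already express CreERT2 late on day 4, especially if the organoids are out of step. Run a Cre in situ every six hours across days 4 and 5, and finish the pulse well before that rise.

If the waves overlap, this driver probably can't isolate wave one. You can still infer its fates, where they differ from wave two's, by starting 4-OHT progressively later and seeing which cell types lose label first. To label it directly, I'd use a wave one specific driver, or mark the waves by EdU timing if they stop dividing at different times.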